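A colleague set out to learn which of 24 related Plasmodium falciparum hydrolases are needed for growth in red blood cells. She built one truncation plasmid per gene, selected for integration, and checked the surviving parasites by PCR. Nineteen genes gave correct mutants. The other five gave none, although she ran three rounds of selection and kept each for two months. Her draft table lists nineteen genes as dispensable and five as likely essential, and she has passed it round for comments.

Published as it stands, the table could attach "likely essential" to five genes the parasite can do without. Disruption by selection-linked integration can fail for roughly one dispensable gene in six, even after repeated selection, because a poor construct or awkward locus is the same in every round. The revision should go as follows.

1. Work out the background. With a technical failure rate f of one in six, 24 targets would give about four failures even if none were essential. Five is unremarkable. The evidence for that rate is thin, so she should estimate her own from targets known to be dispensable.
2. Relabel all five "Undetermined (no integrants recovered)". This is the most important change. If a fraction p of the family is essential, and essential genes always fail, then P(essential | failure) = p / [p + (1 − p)f]. For a redundant family with p of 0.05, that is about one in four.
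3. Search for verified knockouts of the five. Transposon predictions belong in their own column, and knockdown defects need caution, since either can be contradicted by a clean deletion.
4. Test the unresolved genes conditionally, for example by excising the catalytic region with DiCre. Confirm excision by PCR and protein loss where detectable, then follow growth beside mock-treated cultures for about four cycles.
5. Enter "Essential" only if verified inactivation stops proliferation, ideally in independent clones or by a second method.
6. Enter "Dispensable in vitro" for verified mutants that keep multiplying, and say whether the evidence is a disruption or a conditional knockout. Give growth rates separately, because a viable mutant may still be slow.
7. Keep any untested failure undetermined and out of the essential total.

The legend should add that these calls cover asexual growth in her culture conditions. They do not address other stages or the loss of several relatives together.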